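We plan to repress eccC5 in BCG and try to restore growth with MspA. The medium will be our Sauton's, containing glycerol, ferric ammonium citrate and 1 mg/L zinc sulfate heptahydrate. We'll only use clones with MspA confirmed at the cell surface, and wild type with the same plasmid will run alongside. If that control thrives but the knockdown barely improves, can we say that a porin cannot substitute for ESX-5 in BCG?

Best answer: Most people would ask whether the porin reaches the outer membrane, but your surface check takes care of that.

I'd look at the fact that your cure opens a door in a cell that is already compromised. Whatever else is dissolved outside can follow the nutrients in, so one intervention may relieve one problem and create another. A growth curve only shows the net effect.

For you, the unwelcome arrival could be zinc. If it cancels the benefit of MspA, you would report failure for a porin that can do the job.

So no, not from that result. Copper is the familiar hazard with MspA, but a recipe without it isn't necessarily safe. In an M. tuberculosis eccD5 knockdown carrying MspA, the zinc in 7H9, the same amount as yours, is enough to inhibit growth, while the iron is not. Probably imperfect ESX-5 activity leaves cells unable to detoxify what the porin admits. Wild type with MspA is unaffected, so your control offers no protection.

Your species, gene and medium differ, so treat this as a suspicion. Run the rescue with neither copper nor zinc added, beside a set with zinc restored at 1 mg/L, keeping antibiotics matched. Include unrepressed cultures with porin and with empty vector, because sensitivity can show even before knockdown. If zinc is responsible, rescue should improve without it and fall off when it returns.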